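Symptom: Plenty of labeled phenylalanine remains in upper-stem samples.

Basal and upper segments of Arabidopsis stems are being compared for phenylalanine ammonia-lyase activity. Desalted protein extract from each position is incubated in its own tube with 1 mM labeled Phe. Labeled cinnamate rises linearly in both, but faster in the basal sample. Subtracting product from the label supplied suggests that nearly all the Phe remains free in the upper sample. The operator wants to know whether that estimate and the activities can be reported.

Assessment: Nothing here indicates a fault. Subtraction is misleading when labeled Phe is fed through the cut end of a stem and consumption is guessed. In that arrangement the lignifying base meets the feed first and appears to consume more as supply rises, leaving upper tissue with around one-twentieth of the basal free label.

These reactions take place in separate tubes. Each extract receives its substrate directly, and conversion is measured. Desalting also removes the small cofactors needed for later pathway steps. The basal sample cannot deprive the upper one, so the ordinary mass balance applies.

Action: Subtract the boiled-extract blank from each cinnamate reading. Calculate remaining Phe as the starting amount minus the labeled cinnamate formed, and confirm that less than about a tenth was used. Fit product against time, then divide the slope by the amount of protein in the tube.

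Report those specific activities with their replicate variation. A faster basal rate is consistent with the higher lignin-pathway activity of that tissue, and it needs no correction for label delivery.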